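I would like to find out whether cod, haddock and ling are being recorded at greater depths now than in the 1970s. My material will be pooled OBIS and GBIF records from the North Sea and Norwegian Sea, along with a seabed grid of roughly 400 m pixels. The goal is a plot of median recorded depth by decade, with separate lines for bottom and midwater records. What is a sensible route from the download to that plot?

Best answer: The usual route is to delete anything deeper than the gridded seabed and plot the rest, but that can change the dataset drastically. In pooled records from northern European seas, about half of those with a depth fail this comparison. Each pixel gives one value for ground of varying depth, so valid catches can fail, and your medians would describe only the survivors.

Results differ between labs, so measure your own loss first. Randomly sample records with depths, and count bottom-dwelling and other taxa before and after the pixel filter. A large fall in either group makes this more than tidying.

For the full set, first exclude records reported deeper than 500 m but positioned on the shallow side of that contour. Expect very few, which says little about the next step. Compare the remainder with their pixels, allowing for reported depth accuracy, and label them above the bottom, benthic or below the seafloor. Keep that last group flagged and out of both lines. Publish the plot with each check's losses listed separately for every decade.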